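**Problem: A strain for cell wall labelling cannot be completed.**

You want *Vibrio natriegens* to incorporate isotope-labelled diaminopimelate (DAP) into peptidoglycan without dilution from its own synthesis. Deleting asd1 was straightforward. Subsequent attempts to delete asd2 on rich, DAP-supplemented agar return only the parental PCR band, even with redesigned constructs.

The edit that stalls is the one that ends DAP synthesis. Supplied DAP apparently cannot sustain this species, perhaps through poor uptake, so further redesigns are unlikely to help. Introduce a plasmid expressing asd1 first, then delete asd2 and verify by sequencing.

That strain will still make unlabelled DAP. Because the evidence against rescue is limited, test it before buying more label. Use a tightly regulated asd1 copy, kept on during editing, then shut it off and compare growth across DAP concentrations with lysine, threonine and methionine. If growth stops throughout, rethink the labelling strategy.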